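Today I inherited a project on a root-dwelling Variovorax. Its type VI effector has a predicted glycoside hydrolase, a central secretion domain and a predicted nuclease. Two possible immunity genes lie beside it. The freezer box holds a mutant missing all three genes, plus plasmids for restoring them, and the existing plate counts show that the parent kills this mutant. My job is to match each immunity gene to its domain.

It is tempting to use only the prey I already have. But the nuclease could explain all that killing. If Variovorax tolerates the hydrolase even without immunity, I would get a tidy map with one pair missing. I cannot predict that from the sparse evidence available, so I will plan for a second species.

First I need to know whether laboratory E. coli is vulnerable. I will express each domain separately, exporting the hydrolase to the periplasm, with the secretion domain as my control.

The larger job is the attacker, whose other effectors could kill E. coli regardless. I will find them by comparing wild-type and secretion-deficient secretomes, then delete them and mine, sparing immunity and structural genes. Hcp secretion must persist while killing falls to the secretion-deficient level. Should deletions impair secretion, I will inactivate the effectors catalytically.

Then I will test vector, full effector and both secreted truncations against each species carrying neither, either or both candidates, starting at four attackers per prey for four hours on agar. Within each species, log counts showing rescue from a truncation by just one gene will identify a pair.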